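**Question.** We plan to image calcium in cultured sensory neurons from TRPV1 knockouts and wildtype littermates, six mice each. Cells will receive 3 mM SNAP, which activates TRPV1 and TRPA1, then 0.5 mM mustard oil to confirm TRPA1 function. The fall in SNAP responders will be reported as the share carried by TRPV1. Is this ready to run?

**Model answer.** Strain differences, the usual objection, are covered by using littermates.

However, a whole deficit is being assigned to one function, and a lost part may have had several. Mutating the sensor of the enzyme ThsA, for example, can unexpectedly activate it in leaves, possibly by also removing a restraint. TRPV1's additional duty may be sustaining TRPA1, so its direct share could be exaggerated.

The plan is therefore not ready. TRPV1 deletion can nearly erase slow, TRPA1-mediated SNAP responses that acute blockade mostly preserves, and mustard oil can miss this. Support is limited and results elsewhere are mixed, with many lidocaine and hemin responses persisting.

Pilot SNAP, scoring amplitude alongside counts, and add wildtype cells given 1 µM BCTC three minutes beforehand to block TRPV1. If deletion removes more than blockade, attempt rescue with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes before assigning shares.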